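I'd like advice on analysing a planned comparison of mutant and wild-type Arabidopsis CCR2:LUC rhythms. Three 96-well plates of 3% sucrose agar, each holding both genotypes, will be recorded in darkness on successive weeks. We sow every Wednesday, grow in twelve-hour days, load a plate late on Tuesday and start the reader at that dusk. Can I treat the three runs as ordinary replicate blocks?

Most people would worry about the reader drifting between weeks, but both genotypes share every plate, so drift cannot masquerade as a genotype effect.

Samples that take turns on an instrument also invite a question about their histories, because a state acquired while queuing can persist through measurement. Had you filled all three plates together, the later ones would accumulate light/dark cycles in the wells. Those cycles damp subsequent rhythms, increase failed fits and initially delay phase by about an hour each, making your runs different treatments.

Your weekly sowing means that there is no queue. Each batch is entrained on its growth plates, transferred at six days old and recorded the same evening, which is the recommended schedule for this assay.

So yes, go ahead. Fit the same window of at least three cycles throughout, score the rhythms as usual, and compare genotypes with run as the block.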